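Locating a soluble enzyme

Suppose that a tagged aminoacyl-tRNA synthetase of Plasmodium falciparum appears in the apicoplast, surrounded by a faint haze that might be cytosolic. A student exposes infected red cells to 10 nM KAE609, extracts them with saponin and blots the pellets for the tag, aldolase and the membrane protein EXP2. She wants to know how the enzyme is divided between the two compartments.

Judge localization after 2 h in 1 µM KAE609, with vehicle and 100 nM alongside. Lower doses can clear aldolase yet leave other cytosolic enzymes behind, where they look organellar. Use synchronized 30–34 h trophozoites in normal-sodium medium, then add 0.05% saponin from a lot that releases aldolase only after drug treatment. If aldolase persists, check stage and saponin first. Retention is the treated pellet's tag/EXP2 ratio divided by the vehicle pellet's. Apicoplast signal can survive 1 µM, but this dose rests on one enzyme, so seek a plateau before quoting percentages.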